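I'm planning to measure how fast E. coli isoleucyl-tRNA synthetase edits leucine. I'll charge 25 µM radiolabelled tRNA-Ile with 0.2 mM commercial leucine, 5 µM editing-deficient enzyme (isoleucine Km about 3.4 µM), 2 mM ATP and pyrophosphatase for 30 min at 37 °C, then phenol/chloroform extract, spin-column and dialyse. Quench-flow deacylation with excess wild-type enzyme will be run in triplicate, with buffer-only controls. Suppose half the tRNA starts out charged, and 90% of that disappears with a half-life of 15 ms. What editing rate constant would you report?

The number depends on what is actually attached to the tRNA. Commercial leucine can contain isoleucine, which this enzyme strongly prefers, and with the label in the tRNA you cannot directly tell the two esters apart. Thirty minutes with 5 µM enzyme is ample to load nearly all of any trace isoleucine, even below its Km.

The supply is limited, though. Half of 25 µM is 12.5 µM charged tRNA, so filling that pool from 200 µM leucine would take about 6% contamination. A rough allowance of 0.1 to 0.5% supplies only 0.2 to 1 µM, or 2 to 8% of the charged material. Your kinetics also argue against a large share, because wild-type enzyme hydrolyses Ile-tRNA orders of magnitude too slowly to give a 15 ms half-life. Any Ile-tRNA would sit in the resistant 10%, changing the plateau without changing the fast rate. About 0.6% contamination would explain that whole remainder, although damaged tRNA could too. Trace valine would be edited quickly, but the same supply limit keeps it a minor component.

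The uncharged half of the tRNA could also compete for enzyme. That would matter if enzyme were scarce, but it should have little effect provided your excess is over total tRNA and the concentration is saturating, which an unchanged rate at twice the enzyme would confirm.

I would report ln 2 divided by 0.015 s, or about 46 per second, as the observed single-turnover rate constant for Leu-tRNA(Ile) deacylation. Fit a single exponential with a free plateau and state the 90% amplitude separately. Do not scale the constant by either the 50% charging or the 90% amplitude. Spontaneous hydrolysis in the buffer controls should be negligible on this timescale.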